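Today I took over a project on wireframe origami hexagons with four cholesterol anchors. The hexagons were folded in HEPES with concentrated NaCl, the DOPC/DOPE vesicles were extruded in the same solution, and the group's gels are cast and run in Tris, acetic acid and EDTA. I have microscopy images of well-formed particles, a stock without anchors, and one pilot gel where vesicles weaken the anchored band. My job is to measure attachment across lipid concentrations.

My first question is whether anything besides cholesterol is likely to hold these hexagons on a vesicle. That becomes a problem when origami is handled in the customary 10–15 mM magnesium, which bridges DNA to lipid headgroups. Even magnesium supplied only by the running buffer could do it. Here the hexagons were folded in sodium, and no later solution introduces a divalent ion. There is nothing to wash out, so I can use the existing buffers for a normal titration.

1. I will hold the hexagons at 3 nM and add 0, 10, 25, 50, 250 and 500 µM lipid, keeping volume and salt equal across tubes.
2. I will include the anchorless stock with zero and 500 µM lipid as the routine negative control.
3. I will incubate for an hour at room temperature. A duplicate left longer will tell me whether binding is still rising and needs more time.
4. I will load equal amounts onto 1.5% agarose in the group's TAE at 0.5× strength, and run it at about 65 V for 90 minutes in an ice-water bath.
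5. I will image without saturating the detector, subtract local background, and measure each free band with an identical box.
6. I will plot the bound fraction, 1 − I/I₀, where I is the free-band intensity at each lipid concentration and I₀ comes from the tube without vesicles.

Labs have had mixed results with this sort of measurement, so I will inspect my own controls before sharing the curve. The anchorless band should be unchanged at the top concentration, and the anchored hexagons should give a defined band that shifts progressively. If both hold, I will report anchor-dependent membrane association. Any claim about insertion would need dye influx or current recordings, but today's question only concerns attachment.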